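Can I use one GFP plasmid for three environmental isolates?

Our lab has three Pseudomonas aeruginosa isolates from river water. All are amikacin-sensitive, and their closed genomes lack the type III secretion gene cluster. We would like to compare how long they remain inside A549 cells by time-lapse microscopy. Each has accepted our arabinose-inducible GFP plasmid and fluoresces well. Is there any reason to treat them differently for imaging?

You can label all three the same way. Separate labels matter when the comparison includes a strain capable of type III secretion. In such a strain, inducing the GFP plasmid with arabinose can suppress effector secretion and movement through the cytoplasm, hiding part of its difference from a nonsecreting strain. Your genomes show that none of these isolates has the system, so that bias cannot arise.

Add about ten bacteria per cell and allow 3 hours for entry. Replace the medium with one containing amikacin at 200 µg/mL plus propidium iodide. At 3.5 to 3.75 hours after infection, add one volume of 10% L-arabinose to nine volumes of medium for every isolate. Bacteria sheltered inside cells will make GFP, while those already killed outside will stay dark.

Take a frame every hour between 4 and 20 hours. Record how long each invaded cell retains visible bacteria, and stop scoring it if it takes up propidium iodide. Heavy GFP production can burden any strain, so report the induction conditions with your results.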